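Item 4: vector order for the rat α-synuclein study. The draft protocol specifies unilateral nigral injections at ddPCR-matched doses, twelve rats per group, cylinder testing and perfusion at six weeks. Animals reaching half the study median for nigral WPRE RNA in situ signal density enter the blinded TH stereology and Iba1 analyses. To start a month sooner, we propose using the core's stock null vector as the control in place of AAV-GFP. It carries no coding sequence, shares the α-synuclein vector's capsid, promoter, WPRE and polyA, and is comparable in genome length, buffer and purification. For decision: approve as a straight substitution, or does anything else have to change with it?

Matching capsid, dose, genome length, buffer and purification means the null particles should spread through the nigra and enter neurons much as the α-synuclein particles do. I see little reason to worry about unequal particle burden, and losing GFP removes a foreign protein with toxicity of its own. Nor does the protocol need fluorescence, since transduction is judged from WPRE.

Following the vector beyond entry, though, I reach a difference. The genome uncoats, the promoter fires, and an RNA carrying WPRE is made. In one arm, that RNA is an ordinary translated message. In the other, it has no proper reading frame and may include whatever stuffer makes up the genome length. It could be retained in the nucleus, exported differently or degraded sooner. At six weeks, the probe sees only the RNA that has survived, so equally well transduced rats could give quite different signals despite sharing the WPRE sequence.

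That signal then decides who gets analyzed, against a median pooled across the study. If the null transcript is much scarcer, well injected controls fall below the cutoff, while the lowered median lets poorly injected α-synuclein rats through. With twelve per group, losing a few matters, and the remaining controls would be the most heavily transduced, which could shift both TH counts and Iba1. Blinding cannot repair a selection made before counting starts. I don't know that the transcripts will differ this much, but nothing in the matching ensures that they won't.

I would approve the null vector with the inclusion rule changed to half of each vector group's own median. That still requires a signal distinguishable from a missed injection, so run the WPRE probe on nigral tissue transduced with this stock, using the core's sections or a couple of extra rats injected alongside the cohort and taken early. If the signal is clearly above background, use the revised rule. If it is not, judge inclusion in both arms by vector DNA in situ, fixing that choice before unblinding. Either way, you can keep the earlier start.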